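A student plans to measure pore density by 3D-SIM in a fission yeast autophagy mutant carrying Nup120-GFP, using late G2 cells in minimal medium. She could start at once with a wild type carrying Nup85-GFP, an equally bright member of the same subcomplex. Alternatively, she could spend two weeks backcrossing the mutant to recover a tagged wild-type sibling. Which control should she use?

The quicker option treats two similar labels as one measuring device. Whenever reporters differ between groups, however, the observed difference combines the biology with whatever separates the reporters.

For fission yeast nucleoporins, that second term can be real and reproducible. Its cause is unknown, and neither brightness nor subcomplex predicts it. If Nup85-GFP happens to read lower, the mutant will seem to accumulate pores. If it reads higher, a true accumulation may vanish.

She should do the cross, because counts cannot be assumed to transfer between markers. The Nup120-GFP wild type needs its own baseline over independent replicates, with the Nup85-GFP strain imaged alongside. It then accompanies the mutant in every experiment, under fixed detection settings. Each mutant density is divided by the sibling's mean from that experiment, and these ratios are reported across replicates.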